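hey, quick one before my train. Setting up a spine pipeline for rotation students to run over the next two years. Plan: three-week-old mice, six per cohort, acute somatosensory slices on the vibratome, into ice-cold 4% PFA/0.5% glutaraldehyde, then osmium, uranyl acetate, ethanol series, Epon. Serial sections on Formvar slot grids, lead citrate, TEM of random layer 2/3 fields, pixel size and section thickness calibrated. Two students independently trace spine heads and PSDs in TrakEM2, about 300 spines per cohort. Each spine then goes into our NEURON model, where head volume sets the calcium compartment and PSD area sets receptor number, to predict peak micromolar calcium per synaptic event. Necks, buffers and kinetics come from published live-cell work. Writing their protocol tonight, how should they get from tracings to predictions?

Let's follow one spine from the mouse to the model. It loses its blood supply, sits in cutting solution while nearby axons and dendrites are severed, and then waits for cold fixative to diffuse in. Until that arrives, it is alive and responding. Energy failure and chilling can swell dendrites and make spines retract, while warm recovery can produce extra synapses. We risk preserving a response to slicing, and nothing in this plan needs a living slice.

Next, the spine meets aldehydes, osmium, ethanol and resin, which shift water and can change its dimensions. Calibrating pixels and section thickness tells us its size in Epon, and two tracers can agree perfectly on that without recovering its living size. As a rough illustration, 10 to 15 percent linear shrinkage removes 27 to 39 percent of the volume, raising predicted calcium by about 40 to 60 percent for a given influx.

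Could the errors cancel? A smaller PSD means fewer modelled receptors, which helps, but area and volume scale differently, and a protein scaffold need not shrink like watery cytoplasm. Shared distortion might be tolerable for comparing cohorts, but we want absolute micromolar values alongside parameters from living cells. Neck distortion matters little because those dimensions come from elsewhere, and serial sections avoid guessing volumes from single profiles.

I am fairly confident that feeding raw tracings into NEURON risks systematic error, though unsure of its size, so I would make two changes. First, perfuse with fixative and cut the vibratome sections afterwards. Second, put a conversion to living dimensions between tracing and modelling. We would estimate it once, comparing our EM head volumes with live super-resolution measurements matched for age and layer, and give PSD area its own plausible range. Students would then reconstruct each spine, apply the conversion and run the model across its uncertainty, reporting a calcium range. Until that calibration exists, their outputs should be treated as relative predictions.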